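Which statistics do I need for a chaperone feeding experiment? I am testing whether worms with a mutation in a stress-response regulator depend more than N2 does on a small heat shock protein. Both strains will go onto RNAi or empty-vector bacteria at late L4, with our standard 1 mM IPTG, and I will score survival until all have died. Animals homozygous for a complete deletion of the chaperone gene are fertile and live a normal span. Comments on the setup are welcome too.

Your setup is fine, including the 1 mM IPTG. Induction needs to be turned down when the target is essential and its loss would kill both strains so quickly that their difference disappears. Worms do well without your chaperone, so even perfect silencing should leave N2 healthy. Weak induction would only risk leaving enough protein to sustain the mutant.

Induce the clone and empty vector for the same time, seed them at equal density, and run all four groups together. Score blind every day or two, censor lost animals by consistent rules, and repeat the experiment independently. Confirm with qRT-PCR that silencing is strong and comparable in the two backgrounds.

For the analysis, draw Kaplan–Meier curves and apply a log-rank test to the treated strains. Your mutant may be short-lived anyway, so also work out each strain's proportional loss as 1 − (RNAi mean / empty-vector mean). A reproducibly larger loss in the mutant supports greater dependence on the chaperone.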